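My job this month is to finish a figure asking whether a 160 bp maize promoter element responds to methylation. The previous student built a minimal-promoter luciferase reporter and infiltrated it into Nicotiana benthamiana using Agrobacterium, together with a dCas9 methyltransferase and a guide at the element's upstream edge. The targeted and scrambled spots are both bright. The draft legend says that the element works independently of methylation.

I cannot keep that legend yet, because it assumes the reporter stayed unmethylated in the control spots. If the plant methylated it, both treatments may represent the same state. The missing experiment is targeted removal with dCas9-TET1.

The edge guide also bothers me, since editing may not extend far. I will try central, upstream and downstream guides one at a time, alongside scrambled, each with active TET1, dead TET1 and dCas9 only. I will also run active and dead methyltransferase, the minimal promoter alone and a known methylation-independent element.

My within-leaf score will be the targeting/scrambled ratio with active TET1 divided by the same ratio with dead TET1. I will test its logarithm against zero across plants. Dimming specific to active TET1 means methylation promotes activity, and brightening means it inhibits.

Host methylation is only a lightly supported explanation, and our methyltransferase might simply be weak. Bisulfite sequencing of scrambled and targeted spots will help me decide. If the element is already saturated, I will test added methylation in S. cerevisiae instead.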